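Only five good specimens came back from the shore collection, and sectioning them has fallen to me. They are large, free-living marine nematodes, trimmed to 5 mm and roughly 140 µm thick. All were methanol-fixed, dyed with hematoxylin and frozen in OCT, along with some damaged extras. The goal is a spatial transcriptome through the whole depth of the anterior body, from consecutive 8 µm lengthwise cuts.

The natural first move is to mount a block and adjust it until the face cuts evenly. But that tells me nothing about how the animal settled inside. Full-length sections number roughly (diameter − length × tan tilt)/thickness, so my possible 17 shrink to about six at one degree. Capping the block with more OCT wouldn't move the worm either.

I need to put the animal on a plane the knife has already made. I'll face off plain OCT on the chuck, clamp the head angle, and draw a rotation mark. Next I'll dig out the worm, keeping it cold and removing any lumps that could prop it up. Once it touches the bed from end to end, I'll cover it with chilled OCT and freeze it straight away. I'll back off the head, remount at the mark, and let everything equilibrate before cutting. Both ends should show up almost together.

The reported benefit is qualitative and the RNA evidence is slim, so the extras go first, for practice and an integrity comparison against ordinary embedding.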